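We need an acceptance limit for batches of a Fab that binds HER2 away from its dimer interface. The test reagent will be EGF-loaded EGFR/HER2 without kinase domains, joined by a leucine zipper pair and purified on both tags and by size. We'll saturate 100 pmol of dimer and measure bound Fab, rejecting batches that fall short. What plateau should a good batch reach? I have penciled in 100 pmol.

Your plateau comes from the accessible HER2 in the tube, whereas your 100 pmol counts every dimer, including those without HER2. That distinction matters here. Despite tethering, both affinity steps and sizing, about half the dimer particles in cryo-EM of this kind of reagent can be EGFR homodimers. A perfectly good Fab could therefore fall well short of 100 pmol.

Don't substitute 50 pmol, since proportions on a grid need not hold in solution. Qualify each receptor lot instead.

1. Deplete an aliquot with excess HER2-specific resin beside a blank resin, and blot the unbound fractions for both receptors.
2. If substantial EGFR survives complete HER2 removal, distinguish dimer from monomer by gel filtration, remembering that either might be released during capture.
3. Determine the original lot's EGFR:HER2 molar ratio, R, by quantitative mass spectrometry. With only the two dimers present, the heterodimer fraction is f = 2/(R + 1).

Expect up to 100 × f pmol of bound Fab, or about 67 pmol if R were 2. Set your acceptance limit against that measured capacity.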